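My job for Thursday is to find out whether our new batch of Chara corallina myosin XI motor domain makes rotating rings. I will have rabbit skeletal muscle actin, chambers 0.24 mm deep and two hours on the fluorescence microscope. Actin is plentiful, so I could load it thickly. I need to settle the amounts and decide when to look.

Thick loading would be a poor test, because a good batch could seem useless. Surplus actin promotes streams, cuts the number of rings and stretches the wait from about 10 minutes to 20 or 30.

I'll set the myosin first, increasing it with dilute actin until individual paths get no more curved, probably near 0.54 µM. Then I'll use 2.4 µM filamentous actin with no methylcellulose, aiming at 15 filaments/µm². If I label one filament in a thousand, a 10,000 µm² field should contain about 150 visible ones, since 150 ÷ (10,000 × 0.001) = 15.

The order will be binding without ATP, an ATP-free wash, and then ATP. I'll film for 15–20 minutes with the lamp turned down. Rings in the first couple of minutes may fall apart, so I'll score after 10, looking for ones that stay put and rotate in the direction of single-filament curvature.

If I keep seeing streams, my next chamber gets less actin before I question the batch.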